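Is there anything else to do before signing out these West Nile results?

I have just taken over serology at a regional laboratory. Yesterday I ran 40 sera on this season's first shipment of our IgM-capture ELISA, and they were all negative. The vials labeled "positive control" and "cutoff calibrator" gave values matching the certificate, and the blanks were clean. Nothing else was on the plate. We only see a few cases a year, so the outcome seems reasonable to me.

Best answer: Yes. Get a serum independently confirmed to contain West Nile IgM and repeat the samples with it and a negative serum on the plate. Choose one that is weak but reliably positive, since a strong one can survive a partial loss of sensitivity. Sign out negatives only if it comes up positive, and make that your rule for every run.

The labels on those vials don't tell you what is inside. Sometimes it is biotinylated IgM, which links the capture antibody straight to streptavidin-enzyme. Your patients also need working antigen and detection antibody, so a shipment can match its certificate and still miss every case. Having few cases each year just makes that harder to spot.

I can't say how many kits are built this way, as the evidence is thin. You can check yours by running the controls with and without antigen and detection antibody. If the color stays, they aren't testing those steps.

Should your known positive fail, send the patients' sera to a reference laboratory and give the manufacturer the lot number.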